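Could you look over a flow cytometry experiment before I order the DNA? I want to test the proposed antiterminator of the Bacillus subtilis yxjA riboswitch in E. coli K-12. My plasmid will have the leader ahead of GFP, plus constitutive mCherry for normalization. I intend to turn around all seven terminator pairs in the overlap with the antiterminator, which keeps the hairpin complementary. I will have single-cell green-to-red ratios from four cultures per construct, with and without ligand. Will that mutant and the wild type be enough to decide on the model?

A cell turns green when polymerase gets past the terminator, either because the antiterminator forms or because the terminator works poorly. Neither single-cell resolution nor mCherry separates those routes.

That matters because turning around all seven pairs impairs yxjA termination in E. coli plasmid reporters, despite the preserved pairing. Expect your mutant to stay on even if the model is right. The defect persists without the aptamer, so the terminator itself is most likely at fault, though the mechanism is unsettled. I would change the order as follows.

1. Number the seven pairs whose 5′ bases also belong to the antiterminator. Make one, two and three cumulative swaps from the loop end, and a separate set from the far end. This is the change that matters most.

2. Run them beside wild type in both conditions. Take each culture's median background-corrected ratio, and treat cultures as your replicates.

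3. Choose the smallest change that stays low in both conditions, and count it as support for the model. Expect about two swaps to do it. Add more only if switching persists.

4. For any mutant that stays green, remove the aptamer together with the antiterminator's upstream strand, and make the identical deletion in wild type. Run both with a GFP-free blank and a no-terminator control, confirming that the shortened wild type is dim.

5. If the shortened mutant is brighter beyond the scatter among cultures, its terminator leaks, so reduce the swaps or change ends. If the two are equally dim, look for accidental pairing with the removed sequence and redesign.

Should leakage appear before any mutant locks off, try mutating the antiterminator's upstream strand, bearing in mind that this is unproven and may also alter aptamer pairing. For now, order the six small mutants in place of the large one.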